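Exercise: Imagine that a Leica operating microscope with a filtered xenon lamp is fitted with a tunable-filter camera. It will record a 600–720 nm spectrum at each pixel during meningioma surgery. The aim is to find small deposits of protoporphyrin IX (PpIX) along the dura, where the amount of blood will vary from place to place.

1. Should the fitted background be required to fall, as autofluorescence does?

No. Backgrounds can rise on the Zeiss Pentero, and allowing for that is cheap on this similarly lit microscope. Forbidding it would probably understate weak deposits.

2. What should be fitted?

Fit PpIX and photoproduct spectra plus b₀ + b₁(λ − 660)/60, with b₁ unrestricted in sign.

3. Which pixels count as deposits?

Blood shifts the detection limit too much for one concentration cutoff. Accept those whose PpIX coefficient exceeds the 99.99% confidence half-width from their own fit.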